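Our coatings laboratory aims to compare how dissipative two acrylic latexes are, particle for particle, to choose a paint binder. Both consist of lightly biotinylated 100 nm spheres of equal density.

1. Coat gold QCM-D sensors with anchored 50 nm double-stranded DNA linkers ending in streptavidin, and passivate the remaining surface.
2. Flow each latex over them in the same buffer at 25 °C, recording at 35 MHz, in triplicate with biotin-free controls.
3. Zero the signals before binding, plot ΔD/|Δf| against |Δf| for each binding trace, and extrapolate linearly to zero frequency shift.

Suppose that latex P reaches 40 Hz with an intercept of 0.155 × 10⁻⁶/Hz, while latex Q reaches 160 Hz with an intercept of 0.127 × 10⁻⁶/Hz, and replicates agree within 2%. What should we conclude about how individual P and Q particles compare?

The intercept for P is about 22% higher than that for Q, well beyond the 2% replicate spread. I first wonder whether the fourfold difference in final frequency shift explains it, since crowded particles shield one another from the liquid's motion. Suppose the particles were identical and Q simply bound in greater numbers. Both would trace the same curve, with Q travelling four times as far along it. Would the fitted lines then share an intercept? They would if the curve were straight, but I have reason to doubt that. At 35 MHz, shear motion in water extends about 90 nm, so spheres raised on linkers can affect one another well before they are closely packed. If the first neighbours provide the most shielding, the ratio falls quickly and then more slowly. The longer fit then has a shallower slope and a lower intercept, just as Q's intercept is lower here. Close replicates cannot exclude this, because each repeats the same fitting range.

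There is thus a real risk that the whole 22% reflects how much latex bound, and I would report that these intercepts establish no difference between individual particles. Plot ΔD against |Δf| for both latexes over their shared range, from just above the noise to 40 Hz. Only a separation beyond replicate scatter at matched frequency shift would support a difference.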